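An enzymologist would naturally assume that a buffer good for the standard RNA-making enzyme, T7 polymerase, will do for its relatives. Yet that buffer is mildly alkaline, and some relatives peak sharply in mild acid. Screened in it, useful enzymes look feeble.

Neuroscientists looking for a ring-doughnut pattern in the activity of the brain's navigation cells must choose which moments to analyse. Taking the busiest favours real recordings, while choosing randomly favours simulations without rhythms. In both fields, a uniform test partly measures how well the test suits each candidate.

Exercise.

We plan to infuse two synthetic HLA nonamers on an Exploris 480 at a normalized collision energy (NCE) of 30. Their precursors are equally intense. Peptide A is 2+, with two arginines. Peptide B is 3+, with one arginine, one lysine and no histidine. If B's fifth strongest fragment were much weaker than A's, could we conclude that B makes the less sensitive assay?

Solution. The peptides are unlike candidates, and the energy, like the buffer or the selection rule, is imposed on both. A should be near its best. B has a proton left over after its basic side chains are filled, which probably promotes cleavage, so 30 may destroy its informative fragments. We could conclude only that B is worse at 30.

Where charge exceeds the number of arginines, lysines and histidines, the optimum can be about half that default, and perhaps ten units below the same peptide's 2+ optimum. Scoring the fifth fragment doesn't keep it in the twenties, since several specific fragments can already be abundant in the mid-teens. Sweep both peptides from 4 to 42 in steps of 2, with five scans per setting in random order, and compare each at its own maximum.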